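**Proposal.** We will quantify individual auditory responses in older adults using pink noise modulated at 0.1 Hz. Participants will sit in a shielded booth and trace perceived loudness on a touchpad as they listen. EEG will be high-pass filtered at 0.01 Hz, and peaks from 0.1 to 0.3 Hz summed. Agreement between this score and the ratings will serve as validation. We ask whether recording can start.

**Review.** The score pools activity during a period when participants are doing two things in the same rhythm. Any readout open to several sources will exaggerate the intended one, and an expected trend offers little protection. An antibody for DNA:RNA hybrids, for example, also detects double-stranded RNA, which can rise and fall across bacterial strains just as hybrids are predicted to.

Here the additional source is the tracing task. The sum could mostly reflect it, and might agree with the ratings simply because producing them generates the signal. We would then have endorsed a hearing measure that says little about hearing.

Please revise before recording. Continuous rating can raise the 0.2 and 0.3 Hz peaks with little change at 0.1 Hz, so make the fundamental the outcome. Add identical runs without rating, and accept a harmonic only if it appears in those. In all runs, first remove the transients of 0.5 to 2 seconds that rising loudness evokes, because their repetition mimics an oscillation. Attempt correlations only if the cleaned fundamental exceeds neighbouring bins across participants and phase coherence beats a random-phase null. With sound it may not, and the proposal should commit to reporting no reliable response in that event.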